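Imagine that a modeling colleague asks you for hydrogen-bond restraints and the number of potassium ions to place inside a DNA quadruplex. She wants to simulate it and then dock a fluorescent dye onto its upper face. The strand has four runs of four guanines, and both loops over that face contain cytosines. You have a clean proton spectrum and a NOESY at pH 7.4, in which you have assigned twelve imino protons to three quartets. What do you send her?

A hasty answer, with restraints for three quartets and two ions between them, could leave out the very surface she wants to dock onto. Her simulation would run perfectly well on the wrong structure.

Think about those cytosines. They can pair and lie on an outer quartet, and pairing lifts their pKa above the free value of about 4.2. If the pair alternates between charged and neutral forms over microseconds to milliseconds, all four iminos underneath can become too broad to see. The NOESY is no independent safeguard, because it needs those same protons. Nor can you count on a cold spectrum, since the loops may keep moving even below zero.

So go back to the tube you have already folded. Keep it at 25 °C and collect spectra near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. Whatever else you do, include the acidic points, and do not heat and refold along the way. You would be changing the mixture you are trying to measure.

At every point, check conformer ratios using resolved aromatic peaks. Iminos that come and go against a persistent fingerprint suggest local exchange. A fresh set of peaks suggests another fold, whose count you cannot give her. Follow the guanine H8 shifts to locate the affected layer, and check for one H5–H6 TOCSY cross-peak per cytosine. A shortfall points to exchange or overlap.

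Now choose the fullest spectrum, probably below pH 6. High pH is only corroboration, because iminos also exchange with water. Divide one conformer's total Hoogsteen imino area by four times its average resolved one-proton area. Confirm each quartet by cyclic H1–H8 NOEs, with nitrogen-15 labels where signals coincide.

The mechanism is inferred from limited evidence, so three may still be right. But if four emerge and the fold survives titration, send restraints for four quartets and three ions between the layers.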